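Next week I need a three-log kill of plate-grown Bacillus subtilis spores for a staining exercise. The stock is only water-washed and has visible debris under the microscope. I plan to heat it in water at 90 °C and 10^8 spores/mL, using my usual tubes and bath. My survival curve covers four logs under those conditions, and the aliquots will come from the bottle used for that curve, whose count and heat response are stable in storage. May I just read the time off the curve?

Yes, that curve is the right one to use.

Debris would raise a question if you were taking your timing from purified spores. In dense aqueous suspensions near 90 °C, crude plate-grown B. subtilis spores die more slowly than purified spores from the same harvest, so a time carried from clean to crude material can be too short. Your aliquots, however, come from the very bottle you measured. The stock is stable, and its density, liquid and heating temperature will be unchanged. Whatever its light washing means for resistance is already included in your curve, so further purification or a comparison with cleaner spores would add nothing to this decision.

Find the point where survival falls to one thousandth of the starting count. That lies inside your measured range, so read it directly instead of tripling a D-value. Mix the bottle well, prepare the usual volume, and start the clock and cool the tubes just as you did for the curve. Note the stock, its growth on plates and its washing in your records, and go ahead with that time.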